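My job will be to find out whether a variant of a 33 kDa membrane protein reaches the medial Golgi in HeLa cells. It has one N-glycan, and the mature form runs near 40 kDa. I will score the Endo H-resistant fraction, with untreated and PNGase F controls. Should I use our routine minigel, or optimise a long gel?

I would be treating two slightly different products as equivalent, and small chemical differences can move bands more than their mass suggests. Endo H leaves one GlcNAc, which can lift a protein like mine just above its PNGase F product, probably partly through shape or SDS binding. That would matter if I had to tell one sugar from none.

But I am sorting molecules into those that stay near 40 kDa and those that end up near 33. A band slightly above the PNGase F control belongs to the sensitive class just as surely as one level with it. I'll use the minigel, and divide the resistant signal by the total in the Endo H lane.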